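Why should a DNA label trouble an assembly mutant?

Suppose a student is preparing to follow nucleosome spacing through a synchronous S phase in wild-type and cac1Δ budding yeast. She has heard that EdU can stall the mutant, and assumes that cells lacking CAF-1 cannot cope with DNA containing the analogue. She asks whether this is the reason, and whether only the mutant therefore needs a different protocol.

Left unlabelled, cac1Δ replicates on roughly the normal schedule. With EdU conditions that serve wild type well, it may activate its checkpoint and suffer a severely disrupted S phase. This has been described only qualitatively, and the cause is unsettled. Poor tolerance of substituted DNA is one candidate. Another is that long labelling burdens all strains built for rapid EdU uptake, and the mutant simply reaches its limit sooner.

The practical course is the same under either explanation, and it involves both strains. Release each from G1 in the presence and absence of the proposed dose. Record DNA content by flow cytometry and, where possible, examine Rad53 phosphorylation as a sign of checkpoint activity. Comparing only labelled cultures would confuse the effect of the deletion with its response to EdU.

A mutant delay that is unchanged by omitting EdU calls for checking the strain or synchronization. A disturbance that depends on EdU calls for another test at reduced exposure, or for isotope labelling of both strains. The student should adopt one shared protocol under which both replicate undisturbed.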